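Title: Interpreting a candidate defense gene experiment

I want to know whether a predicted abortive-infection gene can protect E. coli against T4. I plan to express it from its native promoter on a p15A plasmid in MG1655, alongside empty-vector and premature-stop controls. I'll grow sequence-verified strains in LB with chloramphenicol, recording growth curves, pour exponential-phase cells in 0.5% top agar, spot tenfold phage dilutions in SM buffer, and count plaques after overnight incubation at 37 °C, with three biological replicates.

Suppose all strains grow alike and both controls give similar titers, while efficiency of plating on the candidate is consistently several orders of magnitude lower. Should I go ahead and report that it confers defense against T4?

What else could make T4 plaques fall by several orders of magnitude while both controls behave normally? We can start with a sick host, since abortive-infection genes can be toxic and poor growth can suppress plaques. Here the growth curves match, the lawns start from exponential cells, and a native promoter on a modest-copy plasmid limits overexpression. General sickness is therefore an unlikely explanation.

The vector, chloramphenicol and soft agar are shared across strains, so they shouldn't produce the difference. The premature-stop construct also retains almost all the inserted DNA while losing protection, which points to the protein. A chance receptor mutation in the candidate host could escape plasmid sequencing, but such mutants are rare, and nothing in strain construction selects for T4 resistance. Consistency across biological replicates gives us no reason to suspect one.

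What the controls can't tell us is where infection stops. The protein might hinder adsorption, block DNA entry, interrupt replication or kill infected cells before progeny form. Any of these could give the same plate. That would matter if we claimed abortive infection or survival of individual infected cells, but all of them restrict phage propagation, which is what our defense claim requires.

Spot assays can also mislead when concentrated T4 clears a lawn without multiplying. However, we are counting discrete plaques across a dilution series, and mistaking that clearing for growth would tend to understate protection. Tiny plaques could be missed and exaggerate the size of the drop, but such severe shrinkage would itself indicate restricted propagation.

Given those results, I would go ahead and report that the gene confers defense against T4 when expressed from this plasmid in MG1655. I'm confident the risk of an artifact is low, with abortive infection remaining the predicted mechanism.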